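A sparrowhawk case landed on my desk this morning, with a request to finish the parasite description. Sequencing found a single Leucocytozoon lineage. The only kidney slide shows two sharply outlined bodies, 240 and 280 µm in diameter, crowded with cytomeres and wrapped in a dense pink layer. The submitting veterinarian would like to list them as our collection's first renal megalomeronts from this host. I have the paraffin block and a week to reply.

Nothing so far shows me that either body is one host cell. That pink layer could be a vessel distended by many ordinary meronts, and size and cytomeres would not reveal the difference.

I will request neighbouring 2 µm sections for H&E, a Leucocytozoon probe and alpha-smooth muscle actin. Once normal vessels have stained properly, I will look for labeled muscle or pericytes around both bodies. Since capsule myofibroblasts can label too, I also want vascular architecture: cells lining the inside, erythrocytes within an untorn wall, and offshoots toward capillaries.

If these findings line up, my reply will say "intravascular meront cluster," with the cluster's width and any blockage or inflammation. The veterinarian gets a megalomeront record if further levels show one swollen cell containing a central body, the giant host nucleus. Failing both, I will describe a large exo-erythrocytic structure of undetermined stage.

Very little is known about such clusters in kidney, so I will follow both bodies through several levels before committing myself.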